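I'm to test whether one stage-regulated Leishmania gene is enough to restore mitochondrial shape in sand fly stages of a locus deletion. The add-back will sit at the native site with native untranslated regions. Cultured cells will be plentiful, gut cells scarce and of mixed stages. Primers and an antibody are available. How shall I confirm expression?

Blotting cultures and amplifying gut RNA would be easiest, but then I'd be inferring an end product from its precursor. That overcounts whenever later steps lag. Heated canadine disappears well before its product, berberine, has fully formed, probably lingering as intermediates.

My transcript could promise too much as well. These add-backs can make protein normally in culture, yet only RNA is detectable in flies, for reasons unknown. I might wrongly write "not sufficient".

So I'll use immunofluorescence on gut cells, staged by body shape, beside wild type and an intact whole-locus add-back. Gut-derived deletion cells will set background. Failed rescue counts against the gene only if its protein matches the rescuing whole-locus line. Otherwise I'll write "unresolved", since missing protein might either cause stalled development or follow from it.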